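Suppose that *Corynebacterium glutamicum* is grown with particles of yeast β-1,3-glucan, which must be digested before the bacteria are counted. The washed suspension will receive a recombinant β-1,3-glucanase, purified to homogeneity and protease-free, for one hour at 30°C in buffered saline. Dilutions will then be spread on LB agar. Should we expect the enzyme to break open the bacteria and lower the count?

The expectation that the cells are safe rests on their lacking the enzyme's target. Such reasoning can fail when a preparation carries other activities, because these have targets of their own. Zymolyase is an example. Though sold for digesting yeast glucan, it helps release DNA of about 20 kb from this bacterium in warm mixed detergents with DTT, possibly through the protease that it also contains.

For that to happen, however, there must be a second activity in the tube. This enzyme is a single purified protein with no protease, and the bacterial wall offers it no β-1,3-glucan to cut. Expect the particles to be digested and the bacteria to stay intact. Incubate for the planned hour, then dilute, plate and count as usual.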